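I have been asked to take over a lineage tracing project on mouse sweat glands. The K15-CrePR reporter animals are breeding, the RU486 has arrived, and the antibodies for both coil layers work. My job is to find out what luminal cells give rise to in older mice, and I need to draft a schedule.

My instinct is to dose adults, but K15 apparently broadens with maturity. Even a short pulse would mark long-lived myoepithelial cells, which I could misread as luminal offspring. I'll therefore dose daily on postnatal days 5–9 and simply wait until the mice are old enough. At day 22, labeled myoepithelial cells divided by all labeled coil cells should be near zero, with luminal labeling well above vehicle controls. Other labs' experience varies, so I'll check the age effect against adults induced with the same reporter.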